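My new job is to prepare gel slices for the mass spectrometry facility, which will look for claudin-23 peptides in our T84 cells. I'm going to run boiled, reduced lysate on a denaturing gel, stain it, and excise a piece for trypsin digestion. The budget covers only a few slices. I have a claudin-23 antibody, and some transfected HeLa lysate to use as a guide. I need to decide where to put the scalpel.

Ordinarily I would cut level with the HeLa band at 32 kDa, but that could leave the protein behind in the gel. On blots of boiled, reduced T84 lysate, endogenous claudin-23 runs at about 130 kDa, for reasons nobody has established. A transfected guide therefore won't locate it for me. I'll first blot a parallel gel carrying identically prepared T84 lysates from two independent shRNA knockdowns and a non-silencing control, and image the full lanes. Then I'll align the ladders and excise the region where the signal drops with both shRNAs.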